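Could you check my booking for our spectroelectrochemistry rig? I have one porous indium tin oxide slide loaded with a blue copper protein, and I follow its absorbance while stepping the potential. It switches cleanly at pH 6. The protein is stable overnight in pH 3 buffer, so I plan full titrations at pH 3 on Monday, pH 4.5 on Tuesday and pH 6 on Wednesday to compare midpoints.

Your only slide meets the harshest buffer first. Bound protein can be irreversibly inactivated by acid it tolerates when dissolved, probably through structural change. Whether yours will be on this oxide needs testing.

Titrate at pH 6 first, then prepare separate slides for progressively lower values. Measure each slide's oxidised-minus-reduced absorbance at pH 6 before and after its acid exposure, and divide the second result by the first. Compare with a slide rinsed identically at pH 6. Stop where recovery falls clearly behind, and report midpoints only from slides that keep switching and recover.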